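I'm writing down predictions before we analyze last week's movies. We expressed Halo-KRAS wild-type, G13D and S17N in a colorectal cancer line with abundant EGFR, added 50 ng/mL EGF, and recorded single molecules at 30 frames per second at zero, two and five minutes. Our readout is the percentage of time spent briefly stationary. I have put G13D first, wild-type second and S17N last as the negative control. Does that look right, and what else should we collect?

I would predict S17N first, then G13D, then wild-type. KRAS can stall on any slow partner. Although S17N is inactive, it binds its activator SOS1 tightly, and after EGF you can expect SOS1 to be trapped roughly twice as much as BRAF.

First, change your negative control to starved or EGFR-inhibited wild-type. Next, track SOS1 and BRAF at your existing dose and times, below one molecule/µm². Estimate each variant's trapping as Σ pᵢfᵢ, weighting the trapped fraction of each free or bound state by the share of time spent there.

For scoring, take tracks of ten or more frames and count stays within a 50 nm radius lasting at least five, provided your localization precision allows it. Keep the time points separate, because wild-type may peak only briefly.

Labs disagree on this ordering, and it may depend on strong SOS1 recruitment, so verify it. Look for low S17N GTP loading by pull-down and greater colocalization with SOS1 than an inert membrane protein shows. Then deplete SOS1 and see whether S17N trapping falls.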